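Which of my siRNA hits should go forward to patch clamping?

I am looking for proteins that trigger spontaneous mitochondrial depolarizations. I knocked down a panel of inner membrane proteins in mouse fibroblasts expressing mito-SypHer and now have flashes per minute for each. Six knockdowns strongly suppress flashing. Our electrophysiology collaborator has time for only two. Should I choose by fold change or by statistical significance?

Either ranking could send your collaborator two proteins that have nothing to do with triggering. Flashes are pH responses to depolarizations, and losing a protein can silence the response while leaving the depolarizations intact.

Refilm your six hits and a control with 20 nM TMRM, collecting both colors concurrently at 37°C, at least once a second. Locate rapid, reversible TMRM drops that exceed noise without consulting SypHer, and count synchronous patches once. Afterwards, check each for stable focus and a SypHer increase beginning within about a frame. Get around 60–200 drops per condition from at least three experiments.

For every cell, compute drops per minute and the proportion that flashed. **Rank by the reduction in drops per minute.** A hit that lowers only the proportion belongs in a project on the pH response. Check your finalists for cell health, adequate signal in both channels and rescue by re-expression.

Not every lab gets the same results, so see whether your untreated controls give a proportion near 0.9 or above before trusting the ranking.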